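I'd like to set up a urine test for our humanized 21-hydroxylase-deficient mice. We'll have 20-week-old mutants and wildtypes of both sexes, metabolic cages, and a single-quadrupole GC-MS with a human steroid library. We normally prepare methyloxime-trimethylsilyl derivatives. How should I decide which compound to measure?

Your reference library and your samples come from different species. When animals break down the same substance by different routes, the most informative product may have no library entry and be discarded as an unknown.

These mice accumulate progesterone and hydroxylate it more than human pathways would lead you to guess. Choosing only among named peaks could therefore cost you the clearest signal.

Aim for tetrahydroprogesterone with three added hydroxyls, tentatively 6, 11 and 16, which is elevated in mutants of both sexes. Collect 24-hour urine and compare full scans within each sex. Search for a mutant-enriched peak using the calculated m/z 683, 652 and 562, then inspect its spectrum and retention index, since tetrahydrocortisol has the same formula. Take quantifier and qualifier ions from the observed spectrum, and call the results semiquantitative unless you obtain a standard. Add tetrahydrocorticosterone as support only for females, because it is undetectable even in wildtype males.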